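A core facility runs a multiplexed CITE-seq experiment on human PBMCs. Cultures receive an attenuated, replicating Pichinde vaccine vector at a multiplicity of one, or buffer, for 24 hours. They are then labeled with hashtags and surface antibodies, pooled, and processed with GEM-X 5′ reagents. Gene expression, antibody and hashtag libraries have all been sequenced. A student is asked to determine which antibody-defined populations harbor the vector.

**Question 1. Pichinde RNA lacks a poly(A) tail. Must the student repeat the run with a vector-specific primer?**

No. The gene expression library was primed with the usual oligo-dT, which picks up this RNA despite the missing tail. Hashtags and antibodies leave that priming unchanged. A new primer becomes worthwhile only if counts stay low when an independent assay shows infection.

**Question 2. How does she get the answer from the files she has?**

She enters the NP, GP, L, Z and transgene coding sequences as genes in the human reference and reruns the alignment. After demultiplexing and removing doublets, she flags cells with any vector gene detected. For each sample and population, she divides flagged cells by all cells. She can anticipate about a third of monocytes, with lymphocytes rarely flagged.

**Question 3. What could make those fractions misleading?**

Pooled cells share ambient RNA, so she should examine empty droplets, lymphocytes and buffer-tagged cells, then require more counts if background is evident. Some infections may also be missed, and a flagged cell is not necessarily making virus.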